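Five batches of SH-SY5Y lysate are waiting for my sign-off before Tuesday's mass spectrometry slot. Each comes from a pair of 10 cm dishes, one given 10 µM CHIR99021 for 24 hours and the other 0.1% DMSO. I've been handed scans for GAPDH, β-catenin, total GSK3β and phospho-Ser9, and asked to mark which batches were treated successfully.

Most people would start by checking that total GSK3β matches DMSO. I mustn't, because this exposure lowers the protein itself in these cells, and I could throw away good batches. That loss can also push phospho/total upward with no more phosphorylated protein present, so the ratio won't decide anything.

I'll divide each band by its GAPDH, then by the corresponding DMSO value. I'll approve batches with even loading and a β-catenin increase beyond DMSO-to-DMSO variation. The sign-off sheet will state explicitly that lower GSK3β is acceptable.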